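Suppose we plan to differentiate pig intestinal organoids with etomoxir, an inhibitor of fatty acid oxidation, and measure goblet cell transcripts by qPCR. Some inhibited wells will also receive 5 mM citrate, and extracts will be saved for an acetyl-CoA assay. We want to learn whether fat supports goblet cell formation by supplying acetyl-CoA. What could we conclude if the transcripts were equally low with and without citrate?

Start with what sets the transcript level. On a log scale, let V be expression in vehicle and B the loss from etomoxir. Citrate can give back an amount R by relieving a shortage, and take away an amount S through its own effect on differentiation. In a simple additive model:

Etomoxir gives V − B.

Etomoxir plus citrate gives V − B + R − S.

The planned comparison therefore measures R − S. Zero fits both no benefit and a benefit cancelled by harm. An acetyl-CoA assay cannot separate these, since it does not measure S.

Nor can we assume that S is zero. In mouse airway cultures, 5 mM citrate or acetate suppresses differentiation markers despite pH adjustment, perhaps through feedback on fat oxidation. Findings vary among laboratories and tissues, so we must estimate S in these organoids. Citrate alone gives V − S, which supplies the missing comparison.

1. Run pH- and sodium-matched vehicle, citrate, etomoxir and the combination in at least three independent cultures, with a day 0 sample.
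2. If citrate alone lowers goblet transcripts, call a failed rescue inconclusive and try less. There is no guarantee of a dose low enough to be harmless and high enough to work.
3. Repeat the rescue at a dose that spares differentiation, then confirm that it replenishes acetyl-CoA under etomoxir. Only with both conditions met does failure weigh against shortage.
4. Leave fat oxidation intact and separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from the start of differentiation. Restricting this route reduces airway ciliation in some labs. Before accepting no effect, verify depletion through histone acetylation and try knockdown or BMS-303141. Normal differentiation despite depletion argues against cytosolic shortage, while impairment fits it without proving that etomoxir acts that way.

Since the rescue cannot be read without S, we add citrate-only wells and hold the extracts until their qPCR is done.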